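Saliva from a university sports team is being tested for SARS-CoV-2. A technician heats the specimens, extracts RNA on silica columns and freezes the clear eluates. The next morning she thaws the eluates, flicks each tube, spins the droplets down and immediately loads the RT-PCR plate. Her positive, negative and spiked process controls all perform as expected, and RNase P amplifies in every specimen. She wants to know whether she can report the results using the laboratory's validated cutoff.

**1. When can mixing before loading cause false negatives?**

It can do so when heated, buffered saliva goes directly into RT-PCR, probably because resuspended particles inhibit the reaction. Such tubes should stand for at least five minutes, and only the supernatant should be pipetted. Even then, some lose viral signal despite normal RNase P. Experience varies between laboratories, so anyone using crude saliva should compare mixed and settled spiked samples themselves.

**2. Does that concern apply to these tubes?**

No, because they contain column-purified RNA. The saliva particles were removed during extraction, leaving no sediment to resuspend. Flicking a thawed eluate simply evens out its concentration, and settling has no established benefit in extraction-based workflows.

**3. What should she do?**

She should apply the validated cutoff and report as usual. Her controls passed, and her handling was appropriate for purified RNA. She has no reason to add a waiting step or repeat the plate, and she can keep mixing thawed eluates before loading them.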